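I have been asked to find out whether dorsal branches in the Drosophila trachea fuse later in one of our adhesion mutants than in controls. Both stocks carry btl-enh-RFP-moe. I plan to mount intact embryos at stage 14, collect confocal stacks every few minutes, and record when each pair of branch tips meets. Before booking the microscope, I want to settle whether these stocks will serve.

What do I know about this label? It is not confined to trachea. It marks the ventral midline and is also detectable in amnioserosa, lateral ectoderm and endoderm. When embryos are dissociated and sorted on it, the resulting RNA is a mixture, with trachealess only about twofold above whole embryos. Those extra labelled tissues might be responsible, or unlabelled cells might travel through the sorter with the labelled ones. If I needed a tracheal expression profile, I would test a small sort with tissue markers first.

My embryos stay intact, though. Every cell remains where it belongs, and nothing gets pooled into a tube. I identify a dorsal branch as a narrow stalk growing up from the dorsal trunk. Any fluorescent amnioserosa nearby is a sheet of broad, flat cells, so shape and position tell the two apart.

The effort should go into matching stages and temperature, following the same segments in both genotypes, and scoring the movies blind. I will use the btl stocks as they are and book the confocal.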